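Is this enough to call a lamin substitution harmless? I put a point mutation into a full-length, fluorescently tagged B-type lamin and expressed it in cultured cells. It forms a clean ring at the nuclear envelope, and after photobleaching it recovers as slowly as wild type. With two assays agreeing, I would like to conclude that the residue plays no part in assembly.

**Best answer:** First remake both wild type and mutant with the CaaX cysteine changed to serine, which blocks farnesylation. The farnesyl anchor can hold a poorly polymerizing lamin at the rim and slow its recovery, so both your assays can miss the same defect.

Image and bleach all four constructs in one cell line at similar expression, comparing mutant with wild type within each background and compartment. A defect appearing only without farnesylation suggests that the anchor compensates. Evidence for this masking is limited, so check your own lamin. Meanwhile, report only "no difference detected in the farnesylated protein."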